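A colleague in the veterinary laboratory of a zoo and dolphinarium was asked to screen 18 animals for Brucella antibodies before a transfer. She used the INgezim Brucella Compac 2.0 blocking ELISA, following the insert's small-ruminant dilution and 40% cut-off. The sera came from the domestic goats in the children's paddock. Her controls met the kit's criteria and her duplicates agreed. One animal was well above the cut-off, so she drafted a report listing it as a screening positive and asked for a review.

A blocking ELISA counts anything that hinders the kit's antibody as inhibition, so its cut-off is meaningful only at a dilution suited to the species. Trouble arises when livestock settings are carried over to other animals. Dolphin sera, for example, give false positives with this kit at 1:5 and 1:10, and are provisionally tested at 1:20, with known-negative and culture-positive sera used as a check.

These samples, however, came from domestic goats. The kit is intended for that species, and she followed the instructions written for it. There is no reason to establish a new dilution, and borrowing the dolphin setting could hide a weakly positive goat.

Her analysis should go ahead unchanged. Percent inhibition is 100 × (1 − sample optical density / negative control optical density), read against 40%. The reactive goat is correctly reported as a screening positive. As with any livestock reactor, its transfer should wait while the laboratory follows the usual confirmatory testing and notification rules.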